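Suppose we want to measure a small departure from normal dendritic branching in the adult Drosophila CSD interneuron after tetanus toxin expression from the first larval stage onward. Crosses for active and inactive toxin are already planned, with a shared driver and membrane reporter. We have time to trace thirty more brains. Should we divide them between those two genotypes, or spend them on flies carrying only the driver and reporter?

Let N be the mean branch count with the driver and reporter alone. Active-toxin flies have mean A = N + t, where t is the departure we want. Inactive-toxin flies have mean I = N + c, where c is any shift in that line.

The usual comparison gives A − I = t − c, which equals t only when c is zero. We cannot take that for granted, because the inactive toxin can slightly alter branching in this neuron. The evidence is thin, the cause is unknown, and neither the sign nor the size of c is established, so there is no correction to insert.

When c shares the sign of t, it eats into the measured effect. When they are equal, the effect disappears. Tracing more brains from the same two genotypes only estimates t − c more precisely.

Measuring N separates the terms, since A − N = t and I − N = c. Spend the thirty brains on reporter-only flies reared alongside the others, score blind, and report all three differences with confidence intervals.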